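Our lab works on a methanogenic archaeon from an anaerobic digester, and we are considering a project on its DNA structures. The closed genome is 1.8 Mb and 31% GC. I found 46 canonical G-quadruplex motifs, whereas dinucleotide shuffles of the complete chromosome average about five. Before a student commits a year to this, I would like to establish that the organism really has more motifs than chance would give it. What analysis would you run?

The figure that catches my eye is 31% GC. In bacteria this AT-rich, motifs often lie within G-rich patches a kilobase or more across. Motif probability rises so sharply with guanine content that a few patches can supply most of the count. Mixing the complete chromosome dilutes them, so five may be far too low an expectation. The evidence comes from bacteria, but step 4 will show whether your archaeon has such patches.

1. Divide the chromosome into consecutive 1-kb windows. Shuffle each while preserving its dinucleotides, then reconnect them in order before scanning. Make 1,000 such chromosomes. This is the comparison on which your decision should rest.

2. Make another 1,000 using whole-chromosome shuffling as a baseline, and 1,000 using 200-bp windows to check sensitivity. The best window size is unsettled, and small windows can hide a true excess because motifs contribute their own guanines.

3. Apply one scanner to both strands of everything. For each null, take p = (1 + number of shuffles with 46 or more motifs)/1,001. Record the counts and log2(46.5/(null mean + 0.5)), which is steadier than a plain ratio when expectations are tiny.

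4. Mask the motifs and measure the density of runs of at least three guanines in 200-bp bins out to 1 kb on either side. Divide by the genome average. Values staying well above one mean your original shuffle was inadequate.

5. Look for recurring motif sequences, and retest with each counted once.

If 46 is unremarkable under the 1-kb null, the excess belongs to the neighborhoods as a whole, although individual motifs might still function. If it survives, the student could test selection by aligning orthologous regions from close relatives and asking whether guanine runs persist better inside motifs than elsewhere in those regions. Folding in cells would need separate experiments.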